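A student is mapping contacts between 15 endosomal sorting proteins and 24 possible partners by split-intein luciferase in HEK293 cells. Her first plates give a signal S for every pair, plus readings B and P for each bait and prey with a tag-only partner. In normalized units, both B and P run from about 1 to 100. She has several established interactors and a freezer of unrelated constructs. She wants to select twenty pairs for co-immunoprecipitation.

The telling detail is that B × P spans four orders of magnitude, so even a modest error in how background scales can reorder her shortlist.

**1. Why should she hesitate to rank by S/(B × P)?**

That ratio assumes that tenfold more product brings tenfold more background. The real increase can be considerably smaller. If it were fivefold, the ratio would halve with each order of magnitude, giving her dimmest non-binders a sixteenfold advantage over her brightest. Poorly expressed non-binders could displace abundant true partners, leaving a ranking little better than raw light.

**2. What should she measure and calculate?**

Above all, she needs her own background slope. She should choose several dozen implausible pairings across the full range of B × P, drawing on the unrelated constructs because her proteins share a pathway. She then runs these in one experiment with the candidates, established interactors and every tag-only control.

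To the implausible pairs only, she fits log S = α + β·log(B × P), since including candidates could absorb real binding into the baseline. Each candidate receives the score log S − α − β·log(B × P). In base ten, a pair ten times brighter than the line predicts scores one. She takes up to twenty of the highest scorers that exceed the negatives' 95th percentile, a threshold giving about 95% specificity.

**3. How far can she trust the shortlist?**

Support for this correction across cell lines and tag arrangements is thin, so she should test it. Negative scores plotted against log(B × P) should lie in a tight horizontal band without a bend. Fitting forces a zero slope, so some negatives must be reserved as an independent check. She should mark candidates outside the calibrated range and compare raw, ratio and fitted rankings of her controls by ROC area and sensitivity at high specificity. Real partners can still be missed, and moving the tags may recover some.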